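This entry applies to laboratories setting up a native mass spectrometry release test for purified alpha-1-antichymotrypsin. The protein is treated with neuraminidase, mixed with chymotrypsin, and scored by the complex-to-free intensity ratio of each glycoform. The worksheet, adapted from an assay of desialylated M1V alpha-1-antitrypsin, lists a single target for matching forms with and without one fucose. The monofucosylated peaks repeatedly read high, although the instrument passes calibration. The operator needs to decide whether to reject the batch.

The likely cause is the borrowed target. A digestion that tidies spectra can also change function, and the outcome depends on the protein. In M1V antitrypsin, core fucose survives neuraminidase but loses its effect, apparently because it works through the sialylated tips. A single target suits that material. Desialylated antichymotrypsin still forms more complex with one fucose or extra branches, and less with increasing antennary fucose, so it needs separate targets.

Before rejecting anything, take a trusted batch and expose untreated and desialylated portions to the same substoichiometric chymotrypsin dose. Check that no sialic acid remains in the digest, since its 291 Da can pass for two fucoses. Wherever peaks resolve, pair those differing only by 146 Da and divide the monofucosylated complex-to-free ratio by the non-fucosylated ratio. Run at least three independent experiments.

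Allow a common target only if that quotient, including its uncertainty, is within assay tolerance of one. Otherwise, assign individual targets from the desialylated portion and rescore the batch. Untreated values cannot be assumed to transfer either.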